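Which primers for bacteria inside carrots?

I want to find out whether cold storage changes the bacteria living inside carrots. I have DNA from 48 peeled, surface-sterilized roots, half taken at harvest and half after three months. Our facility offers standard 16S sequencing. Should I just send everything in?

Best answer: Standard primers may mostly read carrot organelles. First sequence a few extracts using chloroplast-discriminating V5–V7 primers (799F/1193R), removing the longer mitochondrial product on a gel. Labs get mixed results, from almost no host reads to over 90%, so check your own tissue.

If carrot still dominates, add blocking oligos to the first PCR, each with a 3′ C3 spacer to prevent extension. Match them exactly to the rRNA genes of whichever organelles appeared, avoiding bacterial matches. Blocking both can raise the bacterial share roughly twentyfold, though sometimes only mitochondria need blocking. Resequence to confirm.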